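Mouse B cells given only interleukin-4 release vesicles in which the marker CD9 is reliably detected, but CD63 and CD81 are not. Nobody knows why. Anyone blotting for CD81 alone could reject a good preparation. I take from this that a test covering part of a population says little about the remainder.

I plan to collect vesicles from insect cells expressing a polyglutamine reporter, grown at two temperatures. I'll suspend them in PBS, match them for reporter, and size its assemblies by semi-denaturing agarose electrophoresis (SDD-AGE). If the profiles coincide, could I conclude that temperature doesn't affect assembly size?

My test also has partial coverage, though for a known reason. It needs SDS resistance where that blot needs CD81, and it blurs small species, so I could wrongly report no effect.

Exosomes carrying yeast Sup35 NM can look alike by SDD-AGE yet differ markedly in small oligomers. For my reporter that's only a suspicion. To check, I'll cross-link intact vesicles before any detergent, starting at 0.005% glutaraldehyde for 15 minutes at 37°C, then quench with Tris, run SDS-PAGE and blot. I'll titrate for a dose that shows oligomers but leaves lysate containing only soluble reporter monomeric. Vesicles from those control cells go on too, as they may smear when their lysate doesn't.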